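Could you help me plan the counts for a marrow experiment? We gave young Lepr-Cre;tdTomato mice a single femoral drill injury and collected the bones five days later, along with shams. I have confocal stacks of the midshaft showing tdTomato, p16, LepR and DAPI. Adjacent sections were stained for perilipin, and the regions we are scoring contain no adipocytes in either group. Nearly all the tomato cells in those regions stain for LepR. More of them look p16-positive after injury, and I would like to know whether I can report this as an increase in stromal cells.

A quick tally of positive cells per field would confuse having more stromal cells with having a higher proportion positive, so you need a denominator. Beyond that, the usual count of p16 among reporter cells is right for your material.

That count misleads when marrow has gained fat, as it does after repeated injury. Stromal cells become adipocytes, keep the reporter, and can carry most of the p16 signal while their flattened nuclei pass for stroma. Your scored regions have no adipocytes by perilipin, and the reporter cells still express LepR. You can read them as stroma and proceed.

1. Define the same anatomical region in injured and sham femurs, staying within the marrow you have already examined and leaving out bone and bone surfaces.
2. Code the files so that the scorer does not know the group.
3. Set one p16 threshold using a negative control, ideally tissue lacking p16, and apply it to every stack.
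4. Count all nucleated tomato cells (N) and those with a p16-positive nucleus (P). Follow each nucleus through the stack so that it is counted once, and record the marrow area.
5. Sum the fields for each mouse, then calculate P/N and N per area.
6. Compare injured mice with shams, using the animal as the replicate. Show individual values by sex and give the difference with its confidence interval.

If P/N is higher after injury, report that a greater proportion of Lepr-lineage stromal cells were p16-positive at day five. You need no further experiment to assign the cell type.

Keep that sentence about p16, since one marker soon after injury does not establish lasting arrest. If you also want to say that these cells regenerate poorly, test colony formation and osteogenesis.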